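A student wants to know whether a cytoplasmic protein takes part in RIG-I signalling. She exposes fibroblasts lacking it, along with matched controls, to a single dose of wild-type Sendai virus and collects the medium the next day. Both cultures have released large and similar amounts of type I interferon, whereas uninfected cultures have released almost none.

Question 1. What can she conclude?

She can say only that secretion was unchanged for this virus, dose and time. A large response does not prove sensitivity to partial contributors, whose loss wild-type Sendai can conceal. How often this happens is unknown, because the evidence concerns one adaptor in mouse fibroblasts.

Question 2. Which follow-up matters most?

She should vary the trigger, running established Sendai strains defective in the C or V interferon antagonist beside the wild type under identical conditions. Newcastle disease virus supplies an unrelated RIG-I stimulus, and transfected in vitro-transcribed dsRNA removes viral proteins altogether. Defects with several triggers, corrected by restoring the protein, would support a role.

Question 3. Would normal IRF3 activation settle the matter?

It would not, because other branches can fail while IRF3 dimerises. She should assess NF-κB through IL-6 and DNA binding, and IRF7 through non-α4 IFNα transcripts and secreted IFNα. Sampling must start early, since transcript differences can reverse by 24 hours. Normal results throughout would support dispensability in these cells, without excluding redundancy.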